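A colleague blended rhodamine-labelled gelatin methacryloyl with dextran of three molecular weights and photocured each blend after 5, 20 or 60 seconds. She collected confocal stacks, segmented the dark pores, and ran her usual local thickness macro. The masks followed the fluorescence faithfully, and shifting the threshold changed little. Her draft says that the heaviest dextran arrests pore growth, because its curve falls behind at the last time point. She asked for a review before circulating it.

Before claiming arrest, scroll through the pore interiors in every condition, starting with that last sample. Coarsening can trap droplets of labelled gelatin inside pores, sometimes in only one formulation. Local thickness treats each as a wall, and even a tiny central droplet roughly halves the largest sphere that fits. Your threshold check cannot reveal this, because the droplets really are matrix.

If you find them, label the matrix components in 3D and, in a copy of each mask, reassign those wholly surrounded by pore to pore space. Do not fill slice by slice, which erases real struts. Review components at the stack edges by eye, record the reassigned volume fraction, and keep the originals for phase fractions.

Rerun the macro on both versions. Filling rests on geometry and has had little validation, so compare it with manual wall-to-wall widths in stacks with and without droplets. Where droplets merge with walls, report manual values marked as such. Also confirm that the pores fit within the stack depth. If the lag disappears, drop the claim of arrest.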